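A protein that fluoresces at unexpectedly long wavelengths is easily taken to have its tryptophan exposed to water. Near pH 8, however, some proteins give a second, overlapping emission, probably from ionized tyrosine. The two merge into one convincing band, and a buried residue appears to be on the surface.

Strong ultraviolet absorbance in the liquid from boiled spores is just as easily taken to mean abundant dipicolinic acid. Other, unidentified substances absorb there too, so a mutant nearly devoid of it can look normal. Both measurements appear clean while including something that nobody meant to measure.

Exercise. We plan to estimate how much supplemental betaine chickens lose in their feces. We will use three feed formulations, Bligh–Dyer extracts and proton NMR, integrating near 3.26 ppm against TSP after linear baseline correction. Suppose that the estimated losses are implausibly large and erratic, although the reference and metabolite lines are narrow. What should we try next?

Solution. The calculation assumes that one substance has a spectral interval to itself, and any other occupant will make it read high. Betaine stands where tryptophan and dipicolinic acid stood, and other fecal material supplies the extra signal. Narrow lines offer no more assurance than the protein's single band. We could wrongly conclude that the supplement is poorly absorbed. Spores allow an unboiled control, but here we have no reading taken before the target appears.

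Fecal Bligh–Dyer extracts can retain a broad background at 1–5 ppm that differs among samples, and it must come out before areas become concentrations. Preferably, switch all samples to fecal water passed through 3 kDa filters, rinsed ten times to clear glycerol. Otherwise, filter matched aliquots from each feed group and use their baselines to tune a local-minimum subtraction. Begin by searching 175 Hz to each side, but try several widths, since that value suits chickens less well than rats. Too narrow a search erodes peaks, and too wide a search leaves background. Apply one width throughout, integrate again, and verify betaine by standard addition.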